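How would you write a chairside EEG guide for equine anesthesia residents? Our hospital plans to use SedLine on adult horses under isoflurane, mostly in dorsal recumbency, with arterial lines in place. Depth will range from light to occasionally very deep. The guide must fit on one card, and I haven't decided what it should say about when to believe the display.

Your range includes a state in which there is hardly any signal to read. A device's reliability indicator can become ambiguous there, since real silence may be classed as interference, perhaps because mostly noise remains.

A resident could therefore spend minutes reseating electrodes on a horse that needs less anesthetic, or take a clean display as reassurance about depth.

The evidence I know is thin and canine, so check it against your first equine traces. In dogs, SedLine sometimes calls heavy suppression artifact, yet can also show very little artifact during profound suppression. At peak suppression, average artifact is above awake levels with sevoflurane and below them with isoflurane or propofol, which remains unexplained.

I'd print this: "Whatever the artifact number, read the raw trace, suppression ratio and muscle activity before judging depth. If muscle activity is high, look for movement. If impedance is poor, fix the electrodes. If neither applies and the trace is nearly flat, check anesthetic dose and blood pressure now."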